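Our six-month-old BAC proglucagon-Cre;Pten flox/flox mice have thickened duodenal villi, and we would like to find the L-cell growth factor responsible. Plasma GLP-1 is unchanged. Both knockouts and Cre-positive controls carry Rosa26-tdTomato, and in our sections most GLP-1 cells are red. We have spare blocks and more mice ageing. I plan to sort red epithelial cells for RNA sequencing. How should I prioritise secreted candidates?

Your sections show that L cells are red, but leave open which other cells are. This driver also recombines in hormone-negative mesenchyme inside villi, and losing a tumour suppressor there can apparently cause overgrowth. Your sort could exclude the responsible cells. Evidence for such effects is narrow, so test this for Pten before sequencing.

1. Recut six-month-old controls and knockouts, including proximal duodenum. Deletion may expand the labelled stroma. Newborn tissue will mislead you, because these cells appear postnatally.

2. Stain for GLP-1, vimentin and α-smooth muscle actin. Some of the cells show one mesenchymal marker and some the other. S100A4 is no substitute, and chromogranin A, HuC/D and CD45 would not identify them.

3. Most importantly, give the lamina propria its own full count alongside the epithelium. Look for red spindles and lacteal-like strands across many villi, since they cluster. Note which compartment makes up the thickening.

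4. Judge each cell by location, shape and hormone content, resolving overlaps in confocal stacks. Roughly a tenth of upper intestinal L cells also express vimentin.

5. For each animal and region, divide red GLP-1 cells by all GLP-1 cells for coverage, and by all red cells, stroma included, for specificity. Record the proportion of villi with red cores.

6. If cores are labelled, separate epithelium from stroma. Test each fraction for Pten expression in controls and for the recombined allele in knockouts. PCR on intact gut cannot locate the deletion.

7. If both compartments express Pten, see whether an epithelium-restricted driver, such as Villin-Cre, reproduces the same lesion.

Thickening made of red stroma beneath largely unlabelled epithelium would point your sequencing towards mesenchyme. Ranking L-cell products becomes worthwhile once the evidence supports an epithelial origin.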